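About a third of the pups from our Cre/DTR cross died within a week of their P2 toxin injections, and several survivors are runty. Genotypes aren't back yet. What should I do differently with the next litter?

Hold the next injections until you have genotypes, including any from dead pups, because they will largely decide the fix. In order of likelihood:

1. If the casualties carry both Cre and DTR, you are probably killing essential cells, either your targets or others that once expressed Cre. Check a reporter cross at P2, including gut, heart and brainstem. Killing takes little receptor, so even faintly labeled cells are suspects, including any that look negative at later ages. Lower the dose, or switch to local delivery or a later age.

2. If all genotypes are affected, suspect an overdose. A P2 pup weighs only about 1.5 to 2 g, so 10 ng is already at least 5 µg/kg. Recheck the dilution and dose by individual weight.

3. If vehicle controls suffer too, look at injection injury or maternal care. Give 10 to 20 µL subcutaneously with a 30 gauge or finer needle, keep pups warm and rub them in home bedding before returning them.

For the next litter, tattoo and genotype first, then compare vehicle with a tenth and a third of your previous dose, including Cre-negative littermates. Check weights and milk spots daily, and confirm ablation histologically. If every effective dose causes illness, move to a local Cre-dependent ablation virus.

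Have your vet see the runts today and agree on humane endpoints. Avoid using them for phenotyping, since poor growth confounds most developmental readouts.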